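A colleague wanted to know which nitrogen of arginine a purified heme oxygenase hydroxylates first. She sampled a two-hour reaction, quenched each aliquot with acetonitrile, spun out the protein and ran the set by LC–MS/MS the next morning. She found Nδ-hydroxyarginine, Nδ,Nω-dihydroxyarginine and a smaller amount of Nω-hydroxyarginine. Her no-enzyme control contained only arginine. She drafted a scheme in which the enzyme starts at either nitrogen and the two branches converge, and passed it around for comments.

The branch through Nω-hydroxyarginine is not yet justified. Dihydroxyarginine can revert to monohydroxyarginine without enzyme, and losing its Nδ hydroxyl would leave the Nω isomer. A strictly ordered enzyme could therefore give these same three products. Her control cannot reveal this, because it never contained any dihydroxyarginine.

The most useful thing she can do is watch what happens in the quenched samples as they age.

1. Repeat the time course, analyzing each aliquot after the same short delay from quenching and protein removal.
2. Measure the isomers separately, using diagnostic fragments checked against standards, since they can coelute. Calibrate the responses and add an internal standard to correct for drift and evaporation.
3. Keep those supernatants at room temperature and reinject them after a few hours, a day and a week.
4. See which species rise as dihydroxyarginine falls. With the protein gone, any that rise have a nonenzymatic source.
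5. Ask whether that source is fast enough to matter. Assuming first-order decay, fit the dihydroxy concentration to D(t) = D₀exp(−kt), and calculate f as isomer gained divided by D lost. Breakdown contributes roughly f·k·∫D dt, integrated over incubation and handling. A clear excess in fresh samples suggests another source, although decay may differ before quenching.
6. Supply each monohydroxy isomer as substrate, and inspect the earliest time points. A true intermediate should be converted onward, while a breakdown product should lag behind dihydroxyarginine.

The evidence for this route to the Nω isomer is thin, and extensive loss over a week says little about the first hours, so her own checks must decide. If they support it, she should draw arginine → Nδ-hydroxyarginine → dihydroxyarginine, with a dashed arrow onward to Nω-hydroxyarginine labeled "proposed nonenzymatic breakdown." A direct arrow from arginine to the Nω isomer needs independent evidence.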